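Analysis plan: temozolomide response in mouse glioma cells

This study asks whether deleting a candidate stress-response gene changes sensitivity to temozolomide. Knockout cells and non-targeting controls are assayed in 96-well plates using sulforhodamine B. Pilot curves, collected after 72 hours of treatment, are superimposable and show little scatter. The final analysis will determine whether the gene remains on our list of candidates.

**Primary comparison.** The decision will await 120-hour treatments, run alongside 72-hour treatments in at least three independent experiments. Temozolomide kills slowly, so even a precise early measurement may fail to distinguish doomed cells from resistant ones. This concern is inferred from limited carboplatin evidence, and 120 hours is a starting choice.

**Plate design.** Seeding will permit untreated growth through the final readout. Concentrations will extend below the pilot range, and one plate will be fixed at dosing.

**Estimation.** Signals will be divided by untreated values for the same genotype and time. Fold resistance will be IC50(knockout)/IC50(control), with intervals calculated from each experiment's log ratio.

**Verification.** Growth effects will be assessed with GR = 2^[log(T/T0)/log(U/T0)] − 1, using treated (T), untreated (U) and starting (T0) signals. A ratio that changes with time will require confirmation by colony formation after drug removal.

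**Reporting.** All estimates will state the treatment duration. Overlap at both readouts will be described as no detectable effect within the period tested. The pilot alone will not eliminate the gene.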